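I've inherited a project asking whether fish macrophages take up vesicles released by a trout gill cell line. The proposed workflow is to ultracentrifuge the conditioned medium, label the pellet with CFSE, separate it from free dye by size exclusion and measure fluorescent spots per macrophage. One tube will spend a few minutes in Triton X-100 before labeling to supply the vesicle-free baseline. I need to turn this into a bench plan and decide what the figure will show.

Everything rests on that tube being free of labeled particles, and I haven't shown that it will be. Ultracentrifuged vesicles from 231-Br breast cancer cells, treated with 1% Triton for five minutes before CFSE and size exclusion, still put vesicle-like spots on cells without a clear decline in fluorescence, possibly through surviving vesicles or labeled protein aggregates. Dye-only and medium controls stay low all the while. Trout material is a long way from a human tumor line, but the workflow is close enough that I should check. Subtracting a bright baseline could cancel my signal, while dropping the tube would leave the word "vesicle" unsupported.

I'll start with one preparation and halve it, for mock and detergent treatment. Both halves will get identical labeling and columns, and the macrophages will get equal volumes of each eluate.

Alongside them I need buffer for autofluorescence, dye alone for carryover, and unconditioned medium, processed identically, for serum particles. Even if all three are dark, they won't tell me that the spots are vesicles.

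Most of my effort belongs in the next step. I'll count particles in both eluates, measure their fluorescence and examine them by electron microscopy. Then I'll image both on macrophages in replicate wells, next to dye alone. The detergent sample becomes my baseline only if the labeled particles are gone and its cell signal has fallen to the dye-only level.

If it hasn't, I'll first raise the detergent per particle and extend the incubation well past five minutes. That could fail too, so the whole comparison gets repeated. It also gets repeated if I switch purification or dye, or move the detergent step after labeling.

Stubborn signal wouldn't mean that macrophages don't take up vesicles. It would mean showing the detergent wells unsubtracted and titling the figure "cell-associated CFSE-labeled material" until I know what carries the dye. I'll spend the first preparation on the split comparison and schedule the uptake series afterward.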